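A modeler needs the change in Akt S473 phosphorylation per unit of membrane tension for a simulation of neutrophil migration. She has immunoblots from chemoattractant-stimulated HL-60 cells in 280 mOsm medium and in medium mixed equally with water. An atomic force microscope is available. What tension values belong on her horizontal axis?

Start with what can be measured. A membrane tether of radius r has energy per unit length πB/r + 2πrT, where B is bending rigidity and T is apparent tension. Minimizing over r gives the holding force F = 2π√(2BT). Thus T = F²/(8π²B), with B assumed constant at about 2.7 × 10⁻¹⁹ J.

Osmolarity does not appear, and it cannot substitute for force because cells compensate for moderate dilution. Expect roughly 38 pN, or 70 µN/m, at both 280 and 140 mOsm, with polarity intact. Her slope's denominator could therefore be indistinguishable from zero. At 70 mOsm, expect lost polarity and roughly doubled tension.

She must first find a dose that exceeds this buffering. Conservation of solute gives the water needed to take volume V from osmolarity C₀ to C as V(C₀/C − 1). She should try several doses at constant chemoattractant, measure the same cells before and five minutes afterward, and repeat her blots at the mildest reliably effective dose.

Laboratories report mixed responses, so her axis needs her own measurements.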